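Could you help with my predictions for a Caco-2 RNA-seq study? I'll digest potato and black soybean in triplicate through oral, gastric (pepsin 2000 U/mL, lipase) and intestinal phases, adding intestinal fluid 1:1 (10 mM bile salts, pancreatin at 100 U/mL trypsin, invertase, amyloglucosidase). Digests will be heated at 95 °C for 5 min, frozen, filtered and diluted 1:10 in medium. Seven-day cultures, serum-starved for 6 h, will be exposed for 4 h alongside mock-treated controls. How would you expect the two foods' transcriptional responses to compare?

The first thing to settle is whether the cells will respond to food or to injury from the digestion fluid. Your bile salts end up at roughly 0.5 to 1 mM, depending on whether 10 mM refers to the added fluid or the final digest. Confluent Caco-2 cells generally tolerate that level of mixed bile salts for four hours. Heating at 95 °C largely inactivates trypsin and the other enzymes, and the tenfold dilution reduces any residual activity and osmotic mismatch. Substantial killing is therefore unlikely. Bile may still induce some signalling, but both foods carry the same added amount, so it should largely cancel in their direct comparison, and also against the mock if that is a blank digest.

What differs is the digested food. With amyloglucosidase completing starch breakdown, potato supplies mainly glucose, with relatively little protein and almost no fat. Black soybean supplies much more peptide, amino acid and fatty acid, along with isoflavones and seed-coat polyphenols, although some anthocyanin will be lost during intestinal digestion and heating.

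Your medium will affect how visible those differences are. In high-glucose DMEM, potato adds more of something already plentiful, so glucose-responsive genes such as TXNIP may move only modestly. Soybean's lipids and polyphenols are a more novel input for serum-starved cells. Four hours is enough to capture early signalling and metabolic transcription.

I would expect overlapping but clearly distinguishable responses, with the triplicates grouping by food. Both should share some nutrient-sensing and growth-related changes. Potato should lean towards carbohydrate handling, while black soybean will probably give the broader response, involving lipid handling (for example PLIN2 and ANGPTL4), amino acid sensing, and xenobiotic or antioxidant genes such as CYP1A1. The individual genes are less certain than the overall separation, which should reflect food composition rather than cell death.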